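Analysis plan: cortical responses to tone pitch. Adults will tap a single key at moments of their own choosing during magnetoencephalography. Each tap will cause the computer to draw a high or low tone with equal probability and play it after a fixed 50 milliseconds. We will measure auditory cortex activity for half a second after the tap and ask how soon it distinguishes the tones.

Locking data to a voluntary action is a concern when earlier activity is claimed to predict which action will occur. The epochs are then selected by a future event, which can make even a nonpredictive, slowly wandering signal decodable in advance. Here, pitch is assigned only once the key is tapped, and the question concerns the ensuing sensory response. Ordinary event-locked analysis suits that question.

We will extract epochs from 200 milliseconds before each tap to 500 milliseconds after it, subtract the pre-tap mean, and reject artifacts without knowledge of pitch. At every sample after the tap, a linear classifier will be trained on all runs but one and tested on the remaining run, rotating through the runs.

For significance, we will permute pitch labels within runs 1,000 times, repeat the analysis, and retain the maximum accuracy across time from each permutation. The 95th percentile of these maxima will be the threshold. We will report the first crossing, measured from sound onset, as the latency at which pitch becomes detectable.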